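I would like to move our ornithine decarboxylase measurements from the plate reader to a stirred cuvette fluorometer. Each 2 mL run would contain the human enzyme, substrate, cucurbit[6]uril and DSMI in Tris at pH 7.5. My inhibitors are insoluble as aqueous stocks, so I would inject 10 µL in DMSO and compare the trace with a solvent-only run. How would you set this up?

Keep the reaction out of the cuvette. Your injection gives 0.5% DMSO, which dims the host-dye complex and erases most of the usable signal change. This happens in the solution, whichever instrument reads it, and subtracting a solvent-only trace cannot restore it.

Run the reaction in a tube with 100 µM ornithine. Transfer timed 20 µL samples into 1,980 µL of 0.66 µM cucurbit[6]uril and 4 µM DSMI, bringing DMSO to 0.005%. Read after more than 10 minutes in darkness. Give up the continuous trace and build each time course from these samples.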